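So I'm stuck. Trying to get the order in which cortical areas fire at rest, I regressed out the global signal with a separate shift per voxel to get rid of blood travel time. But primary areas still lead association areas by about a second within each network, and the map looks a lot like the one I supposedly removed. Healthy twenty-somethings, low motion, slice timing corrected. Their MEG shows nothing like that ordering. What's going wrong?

You are most likely still measuring vascular timing. In healthy cortex, the map you removed probably reflects how quickly local vessels respond more than blood travel time. Shifted regression removes the shared waveform, but it doesn't realign what remains. Each network's activity still passes through those same regional haemodynamic responses, whose latency varies by a second or more and tends to be shortest in primary cortex. Simultaneous activity can therefore produce just the map you see.

In order of likelihood, I'd consider these causes:

- Local response latency differs between regions. Use your global lag map as an approximation, and shift each voxel's own time course back by its lag before estimating order. This can also remove real neural delays, so where possible estimate latency independently, using brief tasks, or breath-holds or a CO2 challenge, which also include arrival time.
- Systemic signal remains, because its shape varies between regions and one shifted copy fits imperfectly. Refine the regressor, use sub-TR shifts, add its temporal derivative and any respiratory recordings, and mask large veins.
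- The regression has imprinted its own delays. The global mean contains network activity, so subtracting shifted copies can introduce lagged structure. Try a regressor from the sagittal sinus or a peripheral recording.

The quickest check is to simulate networks with no neural lag, add a systemic signal with your measured delays, and run your whole pipeline. Do this once with identical haemodynamic responses and once with latencies that follow your delay map. If the ordering appears in the first, the pipeline is enough to create it. If it appears only in the second, response latency is sufficient. In the real data, a map that shrinks with better denoising points to leftover systemic signal.

The balance between response and travel isn't settled and may vary by region, so test it if you can. Drive visual cortex almost simultaneously with a wide-field reversing checkerboard, 6 s on and 24 s off. If its lags match your resting map there, the pattern needs no travelling signal.

Make sure the MEG comparison is fair, too. Slow, arousal-related waves can cross cortex over seconds, and millisecond phase lags won't reveal them. Use leakage-corrected power envelopes filtered to 0.01 to 0.1 Hz.

If those show no ordering either, report your map as BOLD latency, most likely reflecting regional haemodynamic response timing, and take the question of firing order to the MEG. Resting BOLD alone can't separate neural delays of tens of milliseconds from vascular differences this large.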